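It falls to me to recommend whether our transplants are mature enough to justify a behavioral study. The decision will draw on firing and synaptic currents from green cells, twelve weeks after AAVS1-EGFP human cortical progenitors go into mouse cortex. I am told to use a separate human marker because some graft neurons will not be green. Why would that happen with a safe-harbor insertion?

The cause is unsettled. Epigenetic silencing during neuronal differentiation is one candidate, and it could hide mature cells and make me postpone the study needlessly. Expression might instead be mosaic before grafting, or fade independently of maturity, leaving a representative green sample. Some green neurons fire and receive input, so maturing does not always extinguish EGFP.

Whatever the reason, some human neurons in such grafts have little or no EGFP, and patching by fluorescence skips them. I am relying on qualitative histology for that, but it is enough to shape my plan.

I will stain fixed sections for human cytoplasm with STEM121 and for neurons with MAP2, pick double-positive cells without viewing green, then score native EGFP. Recorded cells get an Alexa Fluor 594 fill and STEM121 confirmation afterward. Neither step reveals how the dark neurons behave.

I will base my recommendation explicitly on the maturity of EGFP-positive neurons, and list the remaining share of graft neurons as functionally unmeasured.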